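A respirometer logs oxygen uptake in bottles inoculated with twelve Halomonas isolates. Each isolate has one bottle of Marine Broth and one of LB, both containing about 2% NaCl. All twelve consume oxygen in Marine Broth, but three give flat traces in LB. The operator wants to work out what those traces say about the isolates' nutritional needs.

Oxygen uptake reflects growth, which depends jointly on base medium and salt. Changing the base can therefore shift the NaCl requirement, often upward in LB. A flat trace could thus mean either insufficient salt or missing nutrients.

To separate these, change only NaCl. Use LB with 80 g/L total, keeping 20 g/L as the fallback. Growth that persists on subculture shows that no supplement was needed. Expect roughly three quarters of low-salt failures to recover. That estimate rests mainly on turbidity, so check that renewed oxygen uptake accompanies rising cell density.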